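When you store 2-(dimethylamino)ethyl acrylate polymers in water, mild acid slows side-chain hydrolysis far less than simple base catalysis predicts. Scaling tenfold per pH unit promises a 250-fold slowdown from pH 7.4 to 5. For the copolymer with 30% hydroxyethyl acrylate in deuterated phosphate saline at 22 °C, the slowdown is only on the order of tenfold. A hold time based on that scaling can therefore be at least ten times too long. Why the protection falls short is not established.

Hydrolysis also starts fast and then slows, probably because newly formed carboxylates repel hydroxide. In the same medium at pH 7.4, polymers with 0–50% hydroxyethyl acrylate lose about a tenth of their side chains in one day, but less than half in three weeks. Long-term average rates thus understate early loss. Assume both effects when planning for related copolymers or other buffers, but measure your own rates, especially at other temperatures or with charged comonomers or complexed polymer.

The usual reasoning still correctly picks the lower pH as more protective between 5 and 7.4. If you use the polymer within an hour of dissolving it at room temperature in that range, expect under 1% loss and skip the kinetics.

For longer holds, convert your permitted fractional loss L into a budget, B = −ln(1 − L). A conservative limit is B/k1, where k1 is the initial rate constant. At 22 °C, k1 is about 0.10 per day at pH 7.4, so a 5% allowance lasts about half a day. At pH 5, the 30% copolymer gets about three days, a rough figure because such small early losses are hard to measure.

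To credit the slower phase, you need both rates at the storage pH. One way is to follow the released dimethylaminoethanol fraction x by proton NMR for a week and plot −ln(1 − x) against time. Fit slopes k1 and k2 before and after a breakpoint t1 near one day. When B exceeds k1·t1, the limit becomes t1 + (B − k1·t1)/k2.

Before relying on a hold time, dissolve a sample in your actual formulation and keep it at the storage temperature. Record its pH and NMR spectrum immediately and after the intended hold. Strengthen the buffer and repeat if pH drifts. Shorten the hold unless loss is below your allowance by more than the NMR error, about two percentage points. Set your limit from loss measured at the storage pH.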